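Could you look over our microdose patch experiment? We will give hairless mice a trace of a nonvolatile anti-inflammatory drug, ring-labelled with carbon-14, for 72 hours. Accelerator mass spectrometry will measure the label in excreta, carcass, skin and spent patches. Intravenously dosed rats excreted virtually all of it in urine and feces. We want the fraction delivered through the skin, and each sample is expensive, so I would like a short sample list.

Most people would start by analyzing only what mattered in rats. However, no detector can count carbon that was breathed into the room. Mice may oxidize ring label to CO₂ when rats do not, and at low skin doses this can hide about a quarter of uptake. That estimate is weakly supported, and an oral mouse check would not bound it, so test the patch itself.

Run a full 72-hour pilot at your lowest dose, with patches protected and mice housed individually in sealed, flow-through glass chambers. Send outgoing air through paired isopropanol traps, then paired 1 N NaOH traps, on ice. Change them at 4, 8, 12, 24, 48 and 72 hours, assaying each for breakthrough. Include undosed animals, since your instrument detects natural carbon-14 in breath, and agree on trap preparation with the facility.

Delivery equals CO₂ plus exhaled volatiles, urine, rinse, feces, gut contents, tissues and carcass. Keep washed patch-site skin separate, and compare unrecovered label with delivery. Remove air samples from the list only if this pilot shows they are negligible.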